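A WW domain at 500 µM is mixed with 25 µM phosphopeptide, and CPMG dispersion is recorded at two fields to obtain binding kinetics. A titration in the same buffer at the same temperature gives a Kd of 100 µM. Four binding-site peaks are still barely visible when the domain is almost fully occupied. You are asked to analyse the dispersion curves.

1. What matters most in the fit? Fix the bound population from the titration Kd and concentrations, here at 0.041, and let the bound R2 float independently.

2. What do the four peaks suggest? Unless residual free-bound broadening explains them, the complex probably interconverts between conformations, increasing its R2.

3. Would correct |Δω| values vindicate an equal-R2 fit? No, it can recover them while lowering the population enough to inflate Kd tenfold. How often this happens is unknown, so check that fit's Kd against 100 µM.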